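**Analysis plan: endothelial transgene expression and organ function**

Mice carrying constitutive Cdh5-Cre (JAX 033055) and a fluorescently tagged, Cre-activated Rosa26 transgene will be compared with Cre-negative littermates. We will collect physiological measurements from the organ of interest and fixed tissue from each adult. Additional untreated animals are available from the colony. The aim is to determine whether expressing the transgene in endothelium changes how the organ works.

Calling any genotype difference endothelial could credit vessels with an effect of sensory nerves. This driver also recombines in nearly all lumbar dorsal root and nodose ganglion neurons. The promoter is thought to act briefly in the embryo, leaving permanent excision regardless of adult Cdh5 expression.

We will treat sensory neurons as recombined until histology shows otherwise. Because support is limited to one strain and allele, we will section dorsal root ganglia and the ganglia supplying the organ from several untreated adults. After NeuN and CD31 staining, we will report tagged neurons as a fraction of all neurons for each mouse. Vessels will serve as positive controls, and reporter-negative littermates will define background. Sensory and sympathetic ganglia will be scored separately, as stellate neurons should be negative.

We will then repeat the physiology using the same allele with Tie2-Cre (JAX 008863), verifying endothelial activity in both crosses and neuronal sparing in the second. An effect shared by both will support an endothelial or blood-lineage origin. An effect confined to Cdh5-Cre will implicate neurons without excluding a vascular contribution.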